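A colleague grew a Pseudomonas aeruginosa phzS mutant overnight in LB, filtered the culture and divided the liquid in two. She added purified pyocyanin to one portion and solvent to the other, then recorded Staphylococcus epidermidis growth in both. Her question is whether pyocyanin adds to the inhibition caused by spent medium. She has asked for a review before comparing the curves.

Her comparison is sound. Trouble arises when this mutant is expected to supply the intermediate 5-methylphenazine-1-carboxylic acid, which may fail to accumulate. That job calls for E. coli expressing phzA-G, phzM and late-frameshifted phzS, grown under selection at 30 °C, with 5 mM dithiothreitol added to its filtrate. Reports on those sources conflict, so anyone using them should verify production by LC-MS.

Here, however, she adds purified pyocyanin herself, and the mutant provides only a shared background. She should compare the replicate curves as planned.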